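Conditions vigorous enough to make one change in a molecule can often make another, which we then explain with the chemistry we expected.

Crystallographers use a kinase to put phosphate on a peptide tethered to its binding protein. The tether itself can end up in the binding groove, backwards, probably because the kinase phosphorylates it too. In a blurry map, it passes for the intended peptide.

Mass spectrometrists smash ions and read the loss of a methyl radical as evidence of a methyl group. Yet some natural products called pyrroloiminoquinones show that loss without having one, probably because the collision rearranges their rings. In both cases, something the procedure made receives a familiar but mistaken label.

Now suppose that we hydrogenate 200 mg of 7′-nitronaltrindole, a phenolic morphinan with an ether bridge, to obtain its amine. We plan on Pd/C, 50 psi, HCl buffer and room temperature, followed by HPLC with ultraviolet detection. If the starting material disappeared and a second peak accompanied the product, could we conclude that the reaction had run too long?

That conclusion assumes that an active mixture can do only one kind of chemistry, when a molecule with several susceptible sites offers it others. Our hydrogenation corresponds to the kinase or the collision, and the electron-rich phenol to the overlooked tether or ring core. The familiar label is "over-reduction", and accepting it could send us shortening reactions while product continues to be lost another way.

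No analogy tells you which way, so you have to know this: in HCl buffer, this reduction can give a monochlorinated amine, even though Pd/C and hydrogen often remove aryl chlorine. The site is probably the phenol ring. The mechanism and extent are unknown.

So withhold the conclusion and run positive-ion LC-MS. The target appears at 430.21, and bridge opening adds two. Chlorination gives 464.17, with a coeluting 466.17 about one-third as tall. If you find that pair, purify it away, and make the next batch from the free base with acetic acid replacing HCl.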